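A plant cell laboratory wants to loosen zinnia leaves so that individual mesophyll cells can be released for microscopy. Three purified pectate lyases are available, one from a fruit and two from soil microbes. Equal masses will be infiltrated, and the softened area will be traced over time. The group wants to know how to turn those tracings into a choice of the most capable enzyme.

Softening reflects the bonds an enzyme cuts at the pH it actually experiences. Early on, cleavage is roughly c × k × f(pH) × t, where c is concentration, k is peak activity, f is the fraction of that peak retained, and t is time.

At equal dose and time, enzymes A and B therefore differ by (kA/kB) × (fA/fB). Sharing a buffer cancels the second factor only if both retain the same fraction there. If A is twice as capable but runs at a tenth of its peak while B runs fully, A cuts five times less.

To recover kA/kB, bring each f to one. Measure rates on polygalacturonate with calcium at 235 nm across pH 3.8 to 10, dialyze each enzyme into phosphate-free buffer at its maximum, and infiltrate equal protein and calcium.

Visible damage also includes buffer injury, which now varies between treatments. Judge each patch against its own dialysate infiltrated alongside, and report the pH.

This model is approximate and little tested in leaves. Check it by also infiltrating all three in a single buffer.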